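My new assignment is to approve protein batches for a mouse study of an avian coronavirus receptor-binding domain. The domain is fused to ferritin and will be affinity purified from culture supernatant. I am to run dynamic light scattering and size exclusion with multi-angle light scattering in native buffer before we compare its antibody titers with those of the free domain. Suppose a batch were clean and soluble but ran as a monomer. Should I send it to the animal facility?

There is a case where I would send an apparent monomer. A short self-assembling peptide can improve an antigen without yielding detectable particles, as the β-annulus peptide does for one viral receptor-binding domain in mice. For that kind of construct, a size cutoff risks throwing away a good candidate, and I would let a matched immunization decide.

But my scaffold is ferritin. It normally forms a stable cage of 24 subunits that stays together during native sizing. If the cage is missing, something is wrong with the batch or the construct. Injecting that material would spend mice on a faulty preparation and tell us little about the intended vaccine. The ordinary assembly check is the right one, and I will run it as follows.

1. I will confirm purity and subunit size on a denaturing gel, looking for clipped protein. Single subunits are expected there, so the gel won't count as an assembly test.
2. I will calculate the expected cage mass as 24 times the fusion subunit mass, allowing for glycans.
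3. I will run dynamic light scattering in native buffer and look for a narrow population of the size expected for an antigen-bearing cage.
4. I will check that the main size exclusion peak has about the calculated mass by multi-angle light scattering, then collect the cage fractions, leaving out free subunits and large aggregates.
5. I will verify antigen folding with a conformation-sensitive antibody and measure endotoxin.
6. I will release passing material for comparison with the free domain, matching antigen dose, endotoxin and adjuvant, with titers read after prime and boost.

If a batch runs as a monomer, I will reject it, review the construct, expression and buffer conditions, and make it again. Only assembled batches go to the animal facility.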